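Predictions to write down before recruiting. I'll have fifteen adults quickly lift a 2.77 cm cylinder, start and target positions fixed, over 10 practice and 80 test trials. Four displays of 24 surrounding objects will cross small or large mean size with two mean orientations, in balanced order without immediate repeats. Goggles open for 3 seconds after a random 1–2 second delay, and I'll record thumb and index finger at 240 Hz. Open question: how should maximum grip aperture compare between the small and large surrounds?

Size contrast should make the cylinder look slightly larger among small objects and smaller among large ones. If the hand followed appearance, aperture would be wider with small surrounds. However, such perceptual shifts are only around a millimetre, and three seconds of vision covers the whole reach, so the fingers can be guided to the real edges.

Could ninety grasps of one cylinder conceal an effect? People will learn its size by touch, which may shrink any bias further. For that to change the prediction, there would have to be a sizeable bias to lose, and with hand and target visible I expect little from the outset. Balanced order also spreads practice equally across displays. The prediction applies to practised, visually guided grasps.

I expect maximum grip aperture to exceed the 2.77 cm diameter comfortably and to be essentially the same for small and large surrounds, at both orientations. Any residual difference should be under roughly a millimetre and will probably not be reliable with fifteen participants.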